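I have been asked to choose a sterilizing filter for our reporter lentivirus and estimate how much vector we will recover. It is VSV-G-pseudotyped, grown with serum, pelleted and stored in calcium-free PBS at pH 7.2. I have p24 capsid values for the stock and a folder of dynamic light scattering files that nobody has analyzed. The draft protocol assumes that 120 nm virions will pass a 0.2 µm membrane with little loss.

Light scattering reports the size of whatever diffuses as a unit, and for this vector in serum-poor buffer that can be a 400-500 nm cluster. Purification strips away the proteins that keep virions apart. If the files show that peak, I should allow for losing as much as about half the p24 on the filter.

Intensity overweights large objects, so I cannot read recovery from peak areas. I need to measure it. I will prepare several vector dilutions, each with no added serum and with increasing amounts up to 10%, keeping pH below 7.4 and counting residual serum. For each, I will divide the cluster peak's intensity by the free-virus peak's intensity. That ratio should fall as serum per virion rises.

Serum's own scattering also lowers it, so I will compare scattering and p24 before and after filtration, with serum-only blanks and fixed optics. Dispersed vector should keep its signal. Since aggregation also affects p24 readings, that recovery estimate will be approximate. If serum is unacceptable downstream, I must budget for the loss.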